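A mycologist would naturally assume that deleting the sensor for the fungicide fludioxonil abolishes the stress response to it. At very high doses, however, the mutant can respond through an unknown bypass, making the sensor seem minor.

Likewise, impaired mice can hang from a wire grid as long as healthy ones, probably by using hooked feet and tails. The stopwatch misses their difficulty. Both assays let a substitute deliver the result being scored.

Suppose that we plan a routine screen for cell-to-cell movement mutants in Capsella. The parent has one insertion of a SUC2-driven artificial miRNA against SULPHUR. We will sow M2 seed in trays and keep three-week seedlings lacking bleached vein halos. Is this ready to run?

This score also ignores how the result arises, so a backup could hide a fault. In Arabidopsis, phloem delivery via primary plasmodesmata probably covers for defective secondary ones, as the bypass covers for the sensor and tails may for grip. Suspect that Capsella mutants would be thrown away too, and revise the plan.

1. Drive the RNA from ATML1 and confirm epidermal expression, so that bleaching requires crossing secondary plasmodesmata.
2. Choose a bleached, fertile parent and screen for partial regreening.
3. Prefer candidates whose epidermis remains silenced.
4. Where the miRNA is reduced, keep those with a mesophyll/epidermis ratio below the parent's.
5. Cross confirmed mutants to the SUC2 line, where persistent halos would indicate masking.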